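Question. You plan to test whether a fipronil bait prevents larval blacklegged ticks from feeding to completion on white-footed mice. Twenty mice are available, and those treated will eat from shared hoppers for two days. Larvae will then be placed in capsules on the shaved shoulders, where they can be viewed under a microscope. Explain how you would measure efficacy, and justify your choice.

Model answer. Completed feeding is a flow of larvae off the host, whereas the microscope shows a standing population. Any such population reflects both entry and exit, so it misleads when treatment changes how its members leave. For example, a drug that blocks shedding of an immune receptor can leave less receptor on cells inside tumours, probably because synthesis and internalisation change too. The surface level is then no measure of shedding.

On a treated mouse, killed larvae stay fixed to the skin, and those that attach or become visible late replace those that drop off fed. Microscopy also overlooks many feeders. An unchanged count would suggest complete control even while ticks were escaping alive.

I would not subtract attachment counts, which can inflate efficacy by ten points or more when control is incomplete. I would apply 40 larvae each to ten treated and ten control mice, housed singly over water, and collect replete larvae twice daily until feeding ends. Efficacy is the percentage reduction in mean yield per host, calculated again for nymphs after about eight weeks. I would also measure plasma fipronil sulfone in every treated mouse, because one poor eater can produce all the survivors.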